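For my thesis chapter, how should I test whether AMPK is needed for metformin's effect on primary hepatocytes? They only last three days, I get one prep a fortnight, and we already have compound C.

I'd delete both AMPK catalytic subunits before isolating the cells. Compound C can only be supporting evidence, because it inhibits many other kinases and can interfere with metformin uptake.

1. If you can get Prkaa1/Prkaa2 double-floxed mice, give AAV8-TBG-Cre or control virus at about 1 × 10^11 genome copies intravenously, two to three weeks before isolation. Alternatively, add adenoviral Cre after attachment, which gives paired controls but leaves more residual protein.
2. Without those mice, use dominant-negative AMPK adenovirus against a GFP control and assay at 36 to 48 hours. siRNA against both subunits also works, but partial knockdown makes a persisting effect hard to interpret.
3. Spend the first prep on dose and timing, trying 0.05 to 0.5 mM metformin for 6 to 24 hours. Millimolar doses favour AMPK-independent energy stress. Treat as early as you can, since the OCT1 transporter declines in culture.
4. Measure your endpoint alongside total AMPKα, phospho-ACC and ATP. Include a direct activator such as MK-8722, whose phospho-ACC response should disappear.
5. Aim for four or five preps per genotype, count each animal as one replicate, and test the interaction between AMPK status and metformin.

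If your endpoint is glucose output, the effect may well persist, as it has in published AMPK knockout hepatocytes. Lipogenesis makes a useful AMPK-dependent comparison.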